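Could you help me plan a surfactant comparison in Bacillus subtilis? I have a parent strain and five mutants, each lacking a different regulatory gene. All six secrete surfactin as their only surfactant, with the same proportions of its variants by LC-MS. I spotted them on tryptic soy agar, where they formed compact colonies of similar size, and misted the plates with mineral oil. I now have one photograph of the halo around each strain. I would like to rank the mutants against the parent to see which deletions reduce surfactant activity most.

Ranking by halo width suits this experiment.

Halos can mislead when strains make chemically different surfactants. A soluble molecule can travel far across agar, while a poorly soluble one may stay beside the colony and give a narrow halo despite strong activity. Such comparisons also need a drop-spreading test on colony extracts. Your six strains, however, secrete the same surfactin mixture, so none has the advantage of a more mobile molecule. What your comparison needs most is replication under matched conditions.

1. Start at least three independent cultures of each strain from separate colonies, and adjust them to the same optical density.
2. Pour one batch of 1.5% tryptic soy agar plates to equal depth and dry them equally, because surface moisture affects spreading.
3. Spot 5 µL of each culture, leaving enough room that the halos will not meet. Put the parent on every plate.
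4. Incubate all plates together for the same time, using the conditions that gave you compact colonies before.
5. Mist each plate lightly with mineral oil and photograph it immediately beside a ruler.
6. Measure from the colony edge to the halo edge in several directions, and average these readings to get one width per colony. Confirm that colony sizes are still similar.
7. Subtract the width of the parent's halo on the same plate from each mutant's width. Calculate the mean difference and its uncertainty across independent cultures.
8. Rank the mutants by that difference, treating any that fall within replicate error of each other as tied.

The most negative values identify the deletions that reduce activity most. Report them as changes in halo width, since a halo half as wide does not imply half as much surfactin. You do not need a second assay for this ranking.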